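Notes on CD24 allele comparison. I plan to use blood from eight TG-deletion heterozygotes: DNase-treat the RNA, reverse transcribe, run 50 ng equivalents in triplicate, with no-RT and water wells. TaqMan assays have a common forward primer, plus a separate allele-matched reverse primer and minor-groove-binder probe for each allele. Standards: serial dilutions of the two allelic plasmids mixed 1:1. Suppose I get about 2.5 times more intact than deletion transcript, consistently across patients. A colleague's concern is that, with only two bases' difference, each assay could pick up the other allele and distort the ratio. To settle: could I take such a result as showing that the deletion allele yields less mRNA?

If the 2.5-fold difference were false, the fault would have to escape both the blanks and the standard curves. Cross-detection is a candidate, because standards containing both alleles cannot reveal it. However, a sample with equal amounts of the two transcripts has the same composition as the 1:1 standard, so it would read as 1:1 even if the cross-detection were unequal. Cross-detection pulls a real imbalance towards equality and cannot create one. With both primer and probe discriminating, it is probably small anyway.

The standard itself is another blind spot, since an error in mixing would shift every patient's ratio alike. One plasmid would need to be overrepresented about 2.5-fold, whereas ordinary quantification errors are roughly 10 to 20%. That is unlikely to explain the result.

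CD24 pseudogenes could also add signal to the intact assay. Their DNA is covered by DNase treatment and the no-RT wells, but any transcripts would pass those controls. They would have to match the primers and probe and supply one and a half times the output of a genuine allele. That is improbable in blood, where B cells and granulocytes express CD24 itself strongly.

Such a result could therefore be taken as showing that the deletion-bearing allele yields less steady-state mRNA, about 40% as much as the intact allele in the same cells. Running each plasmid alone in both assays would quantify the colleague's concern, and any correction would enlarge the difference. The result would not by itself distinguish faster decay from reduced transcription, or the deletion from a tightly linked variant.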